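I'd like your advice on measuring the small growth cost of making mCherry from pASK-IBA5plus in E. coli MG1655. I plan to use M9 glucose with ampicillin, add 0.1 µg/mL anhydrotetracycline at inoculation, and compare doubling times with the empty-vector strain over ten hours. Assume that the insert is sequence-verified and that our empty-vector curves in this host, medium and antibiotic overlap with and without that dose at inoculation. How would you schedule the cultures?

Induce at inoculation, as you propose. Early dosing is a problem in CFT073 in LB, where 0.2 µg/mL anhydrotetracycline slows cells carrying empty pASK-IBA5plus, and waiting until OD600 0.5 avoids any detectable slowdown. Your overlapping empty-vector curves already answer that concern for your own host, medium, antibiotic, dose and timing. Waiting would only cost you the doublings needed to see a small effect. Start three independent cultures per strain, each with induced and uninduced portions, fit the exponential phase, and report the mCherry doubling time relative to the induced empty vector.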